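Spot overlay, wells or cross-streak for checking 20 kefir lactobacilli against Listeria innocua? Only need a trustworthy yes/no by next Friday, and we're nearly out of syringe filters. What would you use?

I'd use the spot overlay. It needs no filters and gives each organism its own medium. Wells need cell-free supernatant and miss weak producers, while cross-streaks need one agar that suits both.

1. By Monday, have the lactobacilli grown up in MRS broth at 30 °C, allowing 48 hours for slow strains.
2. Spot 3 µL onto dried MRS agar, four or five strains per plate, in duplicate. Incubate for 24 to 48 hours, anaerobically if possible, to limit peroxide.
3. Seed 7 mL of soft BHI (0.7% agar, about 45 °C) per plate with roughly 10⁶ CFU/mL Listeria and pour gently from the edge. Include a plate without spots.
4. Incubate overnight at 30 to 37 °C. Call it yes if both replicates have at least 2 mm of clearing from the spot's edge.

Start a second run from independent cultures a day later, so you have confirmation by Friday.

The catch is that acid alone makes many lactobacilli positive on ordinary MRS. If you mean inhibition beyond acid, use MRS made with only 0.2% glucose, ideally including a known bacteriocin producer and a non-producer. You can also put 2 µL of proteinase K (10 mg/mL) beside each spot an hour before overlaying. A bite out of the halo points to a bacteriocin.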